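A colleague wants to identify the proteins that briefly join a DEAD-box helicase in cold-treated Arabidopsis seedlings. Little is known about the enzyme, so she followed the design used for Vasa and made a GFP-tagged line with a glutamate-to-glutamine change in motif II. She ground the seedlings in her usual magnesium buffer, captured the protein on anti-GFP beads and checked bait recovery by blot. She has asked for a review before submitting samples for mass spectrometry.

Borrowing Vasa's mutation is common practice, but in another helicase it can weaken partner binding even while clamping RNA. Her bait blot cannot reveal that loss.

She should repeat the capture with full-length wild type, letting complexes assemble normally and trying to stall them during extraction. ATP hydrolysis requires magnesium, so chelation may prevent release. A suitable buffer is 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, without magnesium or ATP. She should bind to reductant-tolerant beads for one hour at 4°C and wash three times in that buffer.

Support for chelation is limited to insect cells, and metal-dependent complexes may fall apart. Her pilot should therefore also include 5 mM magnesium acetate instead of EDTA, both alone and with ATP or AMP-PNP. She can compare silver-stained bands against a GFP-only control.

Samples with and without nucleotide should go to the facility, since nucleotide recruits some partners and displaces others. The mutant merits inclusion only if it beats wild type.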